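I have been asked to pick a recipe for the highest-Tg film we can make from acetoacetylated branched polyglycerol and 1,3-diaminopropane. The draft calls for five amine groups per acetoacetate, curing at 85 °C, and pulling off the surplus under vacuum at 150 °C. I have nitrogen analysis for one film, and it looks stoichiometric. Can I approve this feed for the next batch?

Not on nitrogen alone. At this feed, many diamines attach by one end, and the free end can apparently attack its own enamine. The resulting six-membered aminal survives stripping and retains nitrogen but joins no chains. I should therefore expect Tg to peak near stoichiometry and then fall, although longer diamines give a plateau. I'll start at 1.0–1.2 amines per acetoacetate and measure Tg at closely spaced feeds from 1 to 2.5, with a long diamine as control. The mechanism is only probable, so I'll check crosslinking by swelling.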